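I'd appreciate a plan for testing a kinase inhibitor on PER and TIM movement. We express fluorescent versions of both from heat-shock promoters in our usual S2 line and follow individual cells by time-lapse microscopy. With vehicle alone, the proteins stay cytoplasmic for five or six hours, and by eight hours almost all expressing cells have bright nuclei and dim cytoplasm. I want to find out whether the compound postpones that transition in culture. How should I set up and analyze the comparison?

A standard vehicle-versus-inhibitor experiment will do. The thing I look for in S2 work is a control that enters late and stalls with about half the cells still cytoplasmic. That can signal too little importin α1, and it warrants a trial with the full-length protein co-transfected. Your controls go nearly to completion, so you have no such bottleneck to correct. Efficiently importing cells can still wait five or six hours.

Keep your current line and plasmids. Split each transfection between inhibitor and matched vehicle, adding both just after heat shock so that induction starts alike. Image them with identical settings, continuing beyond eight hours so that you can distinguish delayed entry from failed entry.

Define nuclear entry before viewing the movies, score blind, and keep uniform cells in a separate category. Aim for at least 100 cells per condition, and check that treatment leaves expression and cell health comparable. Plot cumulative entry, retaining cells that never enter, and compare onset and plateau across independent transfections. A reproducible shift to later times shows that the compound delays entry in these cells.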